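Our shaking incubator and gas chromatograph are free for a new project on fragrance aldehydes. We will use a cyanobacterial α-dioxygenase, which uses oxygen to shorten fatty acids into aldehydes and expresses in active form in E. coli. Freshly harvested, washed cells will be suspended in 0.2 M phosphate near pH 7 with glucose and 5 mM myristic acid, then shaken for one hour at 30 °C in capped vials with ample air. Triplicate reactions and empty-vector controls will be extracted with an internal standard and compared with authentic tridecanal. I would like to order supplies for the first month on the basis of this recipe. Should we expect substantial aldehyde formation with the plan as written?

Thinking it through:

Myristic acid is poorly soluble near pH 7, so much of our 5 mM will begin as suspended solid or associate with cells. That could slow delivery, but it does not remove substrate from the reaction. Shaking replenishes the dissolved pool as it is consumed, and a fourteen-carbon fatty acid can enter E. coli. Diversion into β-oxidation should be small, because glucose represses that pathway and washed cells without a nitrogen source have little capacity to induce it within an hour.

The enzyme then needs one oxygen molecule per fatty acid, or 5 µmol per millilitre for full conversion. Buffer holds only about 0.23 µmol per millilitre, but air holds about 8.5, so a few volumes of shaken headspace provide a comfortable excess. The resulting 2-hydroperoxy acid loses carbon dioxide spontaneously to give tridecanal, with no cofactor to regenerate, and 0.2 M phosphate should absorb any acid made from glucose.

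The most plausible loss comes after that. E. coli has aldehyde reductases, and glucose supplies the reducing power to turn tridecanal into tridecanol. This can dominate in long incubations with slow aldehyde production. Here, though, an expressed enzyme is acting on millimolar substrate for just one hour, and tridecanal is so insoluble that most should collect in membranes or droplets, limiting its concentration around soluble reductases. Some alcohol may appear on the chromatogram, but it is unlikely to replace the aldehyde.

Evaporation should be negligible, since tridecanal boils well above 200 °C and the vials are capped at 30 °C. Product held in cells should pass into the solvent when we extract the reactions. The internal standard corrects for handling losses, while authentic tridecanal and the empty-vector controls distinguish our product from extracted cell components.

Substantial aldehyde formation is likely, and we can be fairly confident of that even though the exact yield is uncertain. We should order the first month's supplies and run the recipe as written.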